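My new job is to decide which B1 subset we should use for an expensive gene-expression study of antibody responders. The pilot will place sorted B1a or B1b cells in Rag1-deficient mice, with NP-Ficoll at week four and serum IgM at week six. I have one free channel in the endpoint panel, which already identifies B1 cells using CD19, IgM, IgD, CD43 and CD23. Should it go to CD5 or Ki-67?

Ki-67 is tempting, since the sort supposedly tells me who is who. But that means trusting a six-week-old description of cells that can divide and alter their surfaces. If a population's makeup shifts unseen, I'll attribute its work to the wrong members.

With B1 transfers, it's the B1a animals that can turn into mixtures. Nobody has settled whether their cells lose CD5 or get overtaken by passengers from the sort. They can produce as much specific IgM as B1b animals, so I could call the subsets interchangeable and spend the budget on the poorer responder. Results elsewhere go both ways; I need my own check.

CD5 gets the channel. Without it I'd have only a B1 total, and dividing by that could leave the difference hidden. I'll apply it after the B1 gate, placing the cutoff with a staining control and wild-type cells. For each recipient I'll convert both fractions into absolute numbers using the lavage count, plot those by group, and then set NP-specific IgM against each number before recommending anything.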